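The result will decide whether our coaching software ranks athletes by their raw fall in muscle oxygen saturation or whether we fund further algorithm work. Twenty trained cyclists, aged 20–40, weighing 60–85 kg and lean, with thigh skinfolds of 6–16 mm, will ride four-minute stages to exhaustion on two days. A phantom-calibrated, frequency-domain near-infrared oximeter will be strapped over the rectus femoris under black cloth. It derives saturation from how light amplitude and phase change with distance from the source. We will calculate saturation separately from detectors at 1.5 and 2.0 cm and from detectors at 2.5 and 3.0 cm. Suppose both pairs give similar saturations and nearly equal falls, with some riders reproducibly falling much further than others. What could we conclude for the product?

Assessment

Ambient light and instrument drift are unlikely explanations for stable differences between riders, given the black cloth, phantom calibration and repeat visit. Skin blood flow rises as riders warm up, but skin is thin and affects neighboring detectors similarly, so its contribution largely cancels when slopes are taken across distance.

Fat is harder to dismiss. A skinfold is a double layer, so 6–16 mm implies roughly 3–8 mm of tissue above the muscle. Light samples depths up to about half the source distance, or around 7–10 mm for the near pair and 12–15 mm for the far pair, with much of its path shallower. Even among these lean riders, the muscle's share of the signal could vary substantially. As the stages get harder, muscle extracts more oxygen while fat consumes little and stays well saturated. Identical muscle desaturation can therefore appear as a large fall under thin fat and a small one under thicker fat. Since thickness is the same on both days, that error would reproduce very well.

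Agreement between the pairs seems to answer this, because the deeper pair should see more muscle. However, both calculations assume uniform tissue, and both sets of light paths cross the same fat. Fat absorbs weakly and carries light sideways to all four detectors, while light entering muscle is more often lost. This distorts amplitude and phase slopes at both spacings, so moving out by one centimeter need not remove the bias. The pairs can agree while both understate the fall, and phantom calibration does not correct for an individual's layers.

The result would show a repeatable signal that is insensitive to these spacings, but it would not justify ranking athletes by raw fall. Confounding by fat is likely, though its size here is unknown. Fund the further algorithm work, beginning with ultrasound measurement of thickness under each rider's probe and a check of how much of the ranking that thickness explains.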